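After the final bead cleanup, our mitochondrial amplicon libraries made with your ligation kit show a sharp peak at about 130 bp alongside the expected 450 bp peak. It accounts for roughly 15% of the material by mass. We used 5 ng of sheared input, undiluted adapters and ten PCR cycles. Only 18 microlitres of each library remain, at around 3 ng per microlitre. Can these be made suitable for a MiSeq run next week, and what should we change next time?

Yes, these should be recoverable. The 130 bp peak is almost certainly adapter dimer. At 15% by mass it is nearly 40% of the molecules, and it clusters preferentially, so it needs removing.

Bring each library to 50 microlitres with 10 mM Tris and add 40 microlitres of well-mixed, room-temperature SPRI beads (0.8x). Bind for five minutes, wash twice with fresh 80% ethanol, dry briefly and elute in 15 microlitres. Try one library first and keep the supernatant until you have checked recovery. If the libraries are indexed and similarly affected, you can instead pool by their 450 bp molarity and clean half, keeping the rest in reserve.

You have about 46 ng of real library each, so even 50% recovery gives roughly 5 nM, enough for the usual 4 nM starting pool. Rerun the trace, aiming for dimer below about 1% by molarity, then quantify by qPCR. If it persists, repeat the cleanup on the pool, with gel purification as a last resort.

Next time, dilute the adapters, since excess adapter at 5 ng input is the likely cause. Start around 1:10, checking the manual's low-input guidance, and add them separately from the ligase mix. With amplicon to spare, using 50 ng and four to six cycles also helps.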